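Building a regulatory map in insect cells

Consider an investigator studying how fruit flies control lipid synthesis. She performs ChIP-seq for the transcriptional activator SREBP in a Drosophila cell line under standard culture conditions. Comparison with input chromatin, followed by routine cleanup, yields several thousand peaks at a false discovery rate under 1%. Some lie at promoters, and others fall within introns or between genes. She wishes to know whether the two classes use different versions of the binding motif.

A direct comparison would confuse biology with peak quality. For a factor that occupies open chromatin, statistically convincing peaks in closed DNA are usually not confirmed by independent assays. They can make up a quarter or more of the list, and nearly all are distal. The distal class may therefore seem to have a weaker motif merely because much of it is unbound.

The remedy is to make accessibility a condition of inclusion. The investigator obtains DNase-sensitive regions from her line or one of similar lineage, trims each peak to its most enriched 250 bp, and accepts only windows that directly overlap those regions. Accepted peaks centered within 500 bp of a transcription start site form the promoter class, and the rest form the distal class. She then searches each for motifs.

This practice rests on few direct tests, so she also examines what was removed. Those peaks should carry markedly fewer motifs and active histone marks, and should rarely show twofold enrichment by ChIP-qPCR. If they resemble the accepted peaks, the map may be mismatched, or the factor may really bind closed chromatin.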